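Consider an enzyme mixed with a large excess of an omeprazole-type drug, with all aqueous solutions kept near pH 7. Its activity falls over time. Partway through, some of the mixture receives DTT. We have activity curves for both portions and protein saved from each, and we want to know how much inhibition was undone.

With drug concentration D effectively constant, dA/dt = −k₂DA, so A(t) = A₀exp(−k₂Dt).

Add DTT when activity is A₁. It quenches free drug, making D effectively zero. If it also revives a fraction f of the inactive enzyme, activity settles at A₂ = A₁ + f(A₀ − A₁). Therefore:

f = (A₂ − A₁)/(A₀ − A₁).

A plateau at A₁ gives f = 0, however far the DTT-free portion falls.

Gastric chemistry suggests f near one, because acid-activated drug makes reducible disulfides. Without acid, cysteine can instead form a reduction-resistant adduct, probably by bonding to benzimidazole carbon 2, and f can be zero. Estimate it with additions near 75%, 50% and 20% activity.

Lasting structural damage also lowers f, so a second measurement is needed. Cleaving a drug disulfide frees a thiol even in damaged protein. Count thiols in centrifuged, desalted samples before and after 15 minutes with 5 mM DTT. If neither thiols nor activity return, suspect a resistant adduct. The proposed bond rests on limited evidence, so repeat the reduction in denaturant to test for a buried disulfide.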